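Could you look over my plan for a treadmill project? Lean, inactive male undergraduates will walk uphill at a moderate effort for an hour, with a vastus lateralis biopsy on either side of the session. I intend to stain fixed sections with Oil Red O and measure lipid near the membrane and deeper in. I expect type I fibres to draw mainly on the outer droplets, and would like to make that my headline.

Change the stain to BODIPY 493/503. Oil Red O assigns more of a fibre's lipid to its edge, and may show depletion only there when BODIPY reveals it centrally too, so your headline could depend on the dye. Why they differ is unresolved, but BODIPY picks up more droplets and gives more repeatable content measurements.

Stain for 20 minutes in darkness and image within a day. Measure percentage stained area in a 5 µm outer band and the remaining core. Claim preferential use only if the region-by-time interaction in those BODIPY data supports it.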